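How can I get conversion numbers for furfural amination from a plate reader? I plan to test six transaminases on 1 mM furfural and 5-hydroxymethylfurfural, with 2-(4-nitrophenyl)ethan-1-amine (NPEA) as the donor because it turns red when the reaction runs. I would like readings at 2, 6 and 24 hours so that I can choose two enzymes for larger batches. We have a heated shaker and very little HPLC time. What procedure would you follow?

Best answer: The red material is a precipitate, and the usual suspension is said to be opaque and only semi-quantitative. If you shake the sealed plate upside down, the solid collects on the seal as a transparent layer that you can read through. Nobody should promise you that this beats an upright plate, but it is a working route to concentrations.

1. In a clear 96-well plate, prepare 200 µL reactions containing 50 mM HEPES at pH 7.5, 10 mM NPEA, 20 µM pyridoxal phosphate, aldehyde and transaminase. Start at 0.15 mg/mL enzyme, which suits some transaminases.
2. Add enzyme-free blanks for each aldehyde. Include 0.1 to 1.0 mM pyruvate standards, reacted identically for 24 hours to completion.
3. Apply clear adhesive film (Bio-Rad MSB-1001) and shake at 600 rpm and 37 °C with the film underneath. A different film or volume needs a new calibration.
4. At each time point, turn the plate upright and read 440 nm through the film, averaging nine positions per well. Then invert it and continue.
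5. Subtract blanks and fit the endpoint standards, which give a nearly straight line. Product concentration is (corrected absorbance − intercept) / slope, within the range of the standards. Divide by the starting 1 mM to get conversion.

Above all, leave the original film on. Mixing the wells and fitting a clean seal before reading would throw away the color you have collected.

The method works on oxidized sugars, but furans need their own check, since collection can depend on the sample. Gelled galactomannan, for instance, leaves some color off the film. Run a spare plate of samples, standards and matching blanks to the endpoint. Peel and rinse its film, then read film and liquid separately, subtracting blanks. If the furans leave a much larger share in the liquid than the standards do, calibrate in their matrix and confirm yields by HPLC. If the shares match, use the pyruvate line and scale up your best two enzymes.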